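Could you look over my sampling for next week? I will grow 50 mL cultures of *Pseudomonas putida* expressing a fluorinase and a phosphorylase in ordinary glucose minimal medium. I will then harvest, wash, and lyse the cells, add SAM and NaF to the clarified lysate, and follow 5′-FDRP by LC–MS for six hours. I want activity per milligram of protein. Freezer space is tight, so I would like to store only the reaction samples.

Those samples are all you need. Spent medium matters when living *P. putida* producers are fed fluoride for a day or two, because most of their 5′-FDRP ends up outside the cells. Your enzymes first meet fluoride after lysis. All the product you are assaying forms in the reaction tube, after the medium has gone.

Measure the protein concentration of each lysate and adjust the reactions to match. Take an aliquot as you add the substrates, then several more over the six hours, spacing the early ones closely. Quench each immediately, spin out the precipitated protein, and analyze the liquid against standards prepared in similarly quenched lysate. Include a reaction without NaF to establish the background, and spike one aliquot before quenching to check recovery.

Plot the amount of 5′-FDRP in the reaction against time, and divide the slope of the linear portion by the milligrams of protein present. Harvest as planned and pour the growth medium into the waste.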